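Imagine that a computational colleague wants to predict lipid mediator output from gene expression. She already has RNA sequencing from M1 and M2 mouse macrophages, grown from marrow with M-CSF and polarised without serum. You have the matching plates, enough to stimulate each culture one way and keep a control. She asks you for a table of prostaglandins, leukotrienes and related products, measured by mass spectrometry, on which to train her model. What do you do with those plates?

Many of you would reach for A23187, at 2.5 micromolar for fifteen minutes. But these particular macrophages may respond only feebly. Your table fills with non-detects, and her model learns that expressed enzymes make nothing.

So use sterile-filtered Staphylococcus aureus-conditioned medium, which tends to bring out far more COX and 5-, 12- and 15-LOX products. Take one ready-made batch. Add fifteen microlitres to one and a half millilitres of PBS with one millimolar calcium chloride, which makes one percent, and give the cells three hours at 37 degrees. Then put the supernatant into three millilitres of ice-cold methanol with deuterated standards, ready for extraction.

Why does it work? Sustained activation is plausible but unproven, and the longer incubation alone might explain some of it. Results also vary from lab to lab, so test it in your hands. Normalise to protein, divide by wells given one percent plain broth, and see that each product class really rises. Check viability and a cell-free blank too. Only then should you send her the table.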